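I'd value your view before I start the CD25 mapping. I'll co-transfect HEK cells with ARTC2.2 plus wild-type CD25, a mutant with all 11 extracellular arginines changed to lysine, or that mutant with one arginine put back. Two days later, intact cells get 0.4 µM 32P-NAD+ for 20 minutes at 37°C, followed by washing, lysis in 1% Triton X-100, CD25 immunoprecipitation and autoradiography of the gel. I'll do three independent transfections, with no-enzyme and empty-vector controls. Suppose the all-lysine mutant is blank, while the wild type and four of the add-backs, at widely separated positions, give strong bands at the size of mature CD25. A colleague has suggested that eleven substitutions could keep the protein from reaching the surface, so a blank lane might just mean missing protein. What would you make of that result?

The colleague's concern would carry weight if the blank mutant were compared only with wild type. However, each labelled add-back carries ten of the same eleven substitutions. Because NAD+ does not readily enter intact cells and ARTC2.2 acts outside them, strong labelling at the mature size shows that these proteins reach the surface and are immunoprecipitated.

For missing protein to explain the blank, the all-lysine mutant would have to fail almost completely while any one of four widely separated arginines restored its delivery. One structural arginine might do that, but four independent rescues of conservative substitutions are very unlikely. Even then, each labelled construct has only one extracellular arginine available to this arginine-specific enzyme.

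The seven negative add-backs are less informative, since an individual construct could express poorly, although their similarity to the positives makes widespread failure unlikely. Surface CD25 staining would settle this if those sites need to be excluded.

The result would identify the four restored arginines as ADP-ribosylation sites, each sufficient for labelling, with the all-lysine lane blank because it lacks acceptors. It would not measure how heavily each site is used in wild-type CD25. The mapping can proceed as planned.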